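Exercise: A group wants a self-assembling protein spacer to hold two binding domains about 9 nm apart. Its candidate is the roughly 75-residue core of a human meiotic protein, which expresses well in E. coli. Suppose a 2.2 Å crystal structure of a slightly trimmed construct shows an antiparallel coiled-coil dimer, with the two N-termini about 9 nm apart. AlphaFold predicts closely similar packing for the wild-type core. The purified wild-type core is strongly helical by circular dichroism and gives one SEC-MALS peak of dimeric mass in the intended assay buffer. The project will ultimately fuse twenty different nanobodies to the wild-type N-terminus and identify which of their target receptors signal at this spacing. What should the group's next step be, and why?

The spacer is useful only if the wild-type core holds its N-termini about 9 nm apart in solution. That distance currently comes from a trimmed construct in a crystal, and the interpretation of twenty fusions would depend on it.

At 2.2 Å, a badly mistraced coiled coil is unlikely. Bacterial expression omits human modifications, but that hardly matters for an engineered spacer made the same way. Aggregation and the wrong stoichiometry are also unlikely, given one dimeric peak in the assay buffer.

Trimming helps a protein crystallise, but it also removes residues that may cap a helix or stabilise a folded-back arrangement. In a core of only 75 residues, a few such contacts could decide the fold. Crystallisation adds high concentration and precipitant, and the lattice can favour long helices lying side by side. The structure could therefore be accurate without representing the wild-type molecule in solution.

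The supporting evidence does not close that gap. Circular dichroism reports helicity and MALS reports mass, so a compact four-helix dimer could satisfy both as well as an extended rod. AlphaFold is encouraging, but it readily draws continuous coiled coils and may echo structures it was trained on. If the spacing were wrong, the fusions might still express, bind and signal, so the screen itself would not expose the error.

The group should next run SEC-SAXS on the unfused wild-type core in assay buffer, before building the panel. The deciding comparison is whether the scattering curve and distance distribution match the crystal dimer with its missing residues restored. A thin rod with a maximum dimension near or somewhat above 9 nm would justify proceeding, whereas a clearly shorter, thicker particle would disqualify this spacer as designed. Scattering will not locate the termini directly, and linkers will broaden the eventual nanobody spacing. I think the extended model is more likely right than wrong, but I am confident that one measurement on protein already in hand is worthwhile before twenty constructs inherit the assumption.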